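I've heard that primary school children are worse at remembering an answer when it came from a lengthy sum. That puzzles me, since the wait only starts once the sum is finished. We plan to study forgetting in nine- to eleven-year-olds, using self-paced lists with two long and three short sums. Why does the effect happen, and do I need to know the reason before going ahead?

The cause is unsettled. Long sums bring more steps, more time and presumably more effort, and the cost belongs to that combination. Intermediate totals might compete with the final answer, or effortful work might leave it weakly encoded.

The plan is the same either way. Your fixed mix tends to give easier answers longer waits, which could disguise forgetting. Assign each sum's length independently instead. Measure the cost between long-sum and short-sum answers sharing a position and later sums, and compare delays only between answers sharing a position and own length.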